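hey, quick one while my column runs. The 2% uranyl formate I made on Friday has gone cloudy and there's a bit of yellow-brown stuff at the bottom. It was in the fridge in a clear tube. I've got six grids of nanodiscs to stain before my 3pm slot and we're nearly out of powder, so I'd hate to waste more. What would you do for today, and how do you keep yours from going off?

I'd make a small fresh batch. Cloudiness and a brownish deposit mean the stain has precipitated, which uranyl formate does within days, faster in the light. Half a millilitre takes only 10 mg and will cover six grids, and it's ready in about twenty minutes.

- Boil some ultrapure water to degas it, then add 0.5 ml while hot to 10 mg of powder, using your usual uranium handling and waste precautions.
- Mix for five minutes in a foil-wrapped tube.
- If your recipe includes NaOH, add about 1 µl of 5 M, or 5 µl of 1 M for easier pipetting, and mix immediately for another five minutes. The yellow should deepen slightly. Too much base precipitates it, which may also have contributed on Friday.
- Spin at top speed in a microfuge for five to ten minutes and take the supernatant, as a syringe filter would swallow too much.

Two 20 µl drops per grid will use about half of that. Glow-discharge just before staining, and if the nanodiscs are in phosphate, wash on two or three drops of water first, because phosphate precipitates uranyl salts.

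If you can't spare the powder, borrow some 2% uranyl acetate. Its grain is a little coarser, but it's fine for checking nanodisc size and homogeneity. Spinning Friday's batch and using the supernatant is my last choice, since it will be weaker and may keep precipitating on the grid.

For storage, freezing is what makes the difference. Split the stain into single-use aliquots of 50 to 100 µl as soon as it's made, snap-freeze in liquid nitrogen and keep them dark at minus 80 °C, where they last for months. Thaw one just before use, spin it, keep it under foil and discard the remainder at the end of the day. Freeze today's spare half before you start on the grids, and your next session is covered too.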